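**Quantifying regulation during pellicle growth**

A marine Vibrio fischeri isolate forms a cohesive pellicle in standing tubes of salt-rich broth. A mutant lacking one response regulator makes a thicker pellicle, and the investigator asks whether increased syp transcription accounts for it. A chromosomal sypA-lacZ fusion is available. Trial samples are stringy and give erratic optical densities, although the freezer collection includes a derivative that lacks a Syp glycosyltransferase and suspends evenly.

Most people would first make the regulator mutation in the evenly suspending derivative and compare it with that parent. The comparison looks controlled, but it assumes that the two mutations act independently. Loss of polysaccharide synthesis can create an apparent repression of about twofold where the intact organism has hardly any. Independently rebuilt strains would carry the same interaction.

The effect size must therefore come from strains that make the pellicle.

1. Place the identical single-copy fusion in wild type and regulator mutant, leaving every matrix gene intact.
2. If the smooth derivative is wanted for later work, construct the corresponding pair in it and assay all four together. Check each additional convenience deletion separately.
3. Grow replicate standing tubes in the same broth and at the same temperature as the pellicles. Shaking can hide an effect that occurs in static culture.
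4. Recover the pellicle with its liquid, disperse thoroughly, and use that suspension for both OD600 and the enzyme reaction. Where clumps persist, compare with total protein, because a low biomass reading exaggerates the stickier strain's activity.
5. Calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
6. State the intact mutant-to-wild-type ratio, its confidence interval and the absolute difference.
7. Test for interaction by two-way ANOVA on log activity. Ratios that agree within a usefully narrow interval justify using the derivative for this promoter and condition. Failing that, verify strains and normalisation and retain the intact value.

If the intact ratio is close to one, assign the regulator no substantial effect on this promoter and examine other outputs, such as cellulose, also in intact strains. A pellicle can depend on Syp without this regulator controlling syp transcription.

This distortion has little documentation, its mechanism is unknown, and measurement error in sticky cultures has not been fully excluded. Steps 4 and 7 let you assess it in your own isolate.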